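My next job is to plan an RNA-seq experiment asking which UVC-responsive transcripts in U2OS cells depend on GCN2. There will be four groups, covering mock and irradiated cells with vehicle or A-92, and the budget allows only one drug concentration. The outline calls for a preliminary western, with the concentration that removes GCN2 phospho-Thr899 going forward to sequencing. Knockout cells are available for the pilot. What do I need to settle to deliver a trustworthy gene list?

The only concentration I can sequence is being chosen from Thr899. In this system, that band largely survives about 5 µM A-92, although the rise in phospho-eIF2α is already blocked. Residual kinase activity may sustain it. Chasing the band could take me to 20 µM, which raises phospho-eIF2α in unirradiated cells, so I would be stimulating the pathway I meant to silence.

Labs report differing outcomes here, and I want my own comparison of the bands. I'll run vehicle and twofold steps from 1.25 to 20 µM, with and without UVC, on the sequencing schedule. I'll probe both phosphosites and both total proteins, and use the knockout to confirm that the rise needs GCN2.

With R as phosphorylated over total eIF2α, the response left is (R for UVC plus drug − R for mock vehicle) / (R for UVC vehicle − R for mock vehicle).

If Thr899 follows that curve, the outline can stand. Otherwise, I'll take forward the lowest dose that gives nearly zero without lifting R in mock cells.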